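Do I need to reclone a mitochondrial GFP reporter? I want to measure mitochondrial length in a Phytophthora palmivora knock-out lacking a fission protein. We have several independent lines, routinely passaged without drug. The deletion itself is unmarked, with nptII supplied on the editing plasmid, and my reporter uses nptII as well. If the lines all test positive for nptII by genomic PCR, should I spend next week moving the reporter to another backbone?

Test the lines before you clone. That PCR detects marker DNA, whereas your selection depends on whether the marker still works. Phytophthora sojae knock-outs often lose resistance off the drug while staying PCR-positive. In strain P7063, one with neither resistance nor detectable nptII transcript yields genuine transformants with fresh nptII. One that still grows weakly yields lots of false positives.

Plate each line on G418 at your usual selective concentration, next to wild type and a resistant line, and drop any that grows at all. Run nptII RT-PCR on the rest, using actin and the resistant line as controls, and take one with no detectable transcript. When you transform it, carry part of the protoplast batch through without plasmid and put that on G418 too.

It isn't established that the P. sojae result holds in P. palmivora, so treat this as a pilot, judged by that control. Should no line give a clean background, reclone with a second marker that works in your strain. If colonies come up only with plasmid, purify them, confirm the construct and its expression, and start imaging.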